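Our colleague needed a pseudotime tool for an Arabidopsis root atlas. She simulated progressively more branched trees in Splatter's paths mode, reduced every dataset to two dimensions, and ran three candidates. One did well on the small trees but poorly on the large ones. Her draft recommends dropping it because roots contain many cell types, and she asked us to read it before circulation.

The recommendation is premature, because she has not established that the large datasets still look like their labelled trees. Splatter does not steer new branches away from old ones. As forks accumulate, unrelated segments increasingly land side by side, creating short-circuits that one tool may follow while another is barely affected.

She should first colour each embedding by true branch. She should then build a nearest-neighbour graph and divide the number of edges between branches sharing no branchpoint by the total, both in normalized expression and in each embedding. Overlap throughout points to the simulation. Overlap in just one embedding points to that reduction, and her two dimensions may well be too few.

Next, she should plot this fraction against fork count, compare the candidates where it stays low, and report the remaining levels separately. The measure has no validated threshold, so her plots must guide the cutoff.

Finally, she should rerun everything, including the overlap check, with PROSSTT. Dropping the tool is justified if it still trails on well-separated trees from both simulators.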